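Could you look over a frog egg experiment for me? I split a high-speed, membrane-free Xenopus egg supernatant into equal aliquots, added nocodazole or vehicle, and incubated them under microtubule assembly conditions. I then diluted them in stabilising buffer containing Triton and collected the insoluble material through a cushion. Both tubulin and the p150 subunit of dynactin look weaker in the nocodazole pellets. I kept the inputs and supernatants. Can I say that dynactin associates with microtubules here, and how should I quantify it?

These bands arise because the spin collects microtubules, their passengers and any other large structures in the sample. Those other structures matter if the drug changes what they hold. When adherent cells are treated and extracted on the dish, nuclei remain, and nocodazole can increase residual dynein and dynactin even as tubulin drops, apparently through recruitment to the nuclear envelope.

Your starting material was a membrane-free supernatant, which has no nuclei and cannot build nuclear envelopes. You can take the parallel loss at face value.

Run matched proportions of input, supernatant and pellet, keeping the signals within the linear range. For both proteins, calculate pellet / (pellet + supernatant), and check that the two fractions add up to roughly the input. Subtract the nocodazole value from the vehicle value to obtain the share that sediments with drug-sensitive microtubules. Repeat this with independent batches of eggs.

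If the decrease holds, report that dynactin associates with microtubules in this extract, either directly or through a partner.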